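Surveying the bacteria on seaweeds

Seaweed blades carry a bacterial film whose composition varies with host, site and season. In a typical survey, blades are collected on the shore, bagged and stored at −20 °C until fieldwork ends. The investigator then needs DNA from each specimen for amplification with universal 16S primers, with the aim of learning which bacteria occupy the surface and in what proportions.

Separate the bacteria from the host before lysing anything. Universal primers also amplify chloroplast DNA, which grinding releases. Even swabbing ruptures algal surface cells and collects their contents. Washing can reduce this carryover, including from frozen material.

Cut 1.5–5 g of thawed blade into similar pieces, excluding holdfasts and growth zones. Cover with sterile phosphate-buffered saline containing 1% detergent–enzyme biofilm remover, such as BFR Peroxyvir, since buffer alone detaches little. Shake for two hours at 25 °C and 180 rpm. Remove debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C.

Extract the pellet with a bead-free kit such as GeneJET Genomic, because bead-beating soil kits can carry over more chloroplast DNA. For kelp, where inhibitor removal outweighs yield, try QIAamp Fast DNA Stool first.

Evidence covers few species, and the benefit for green algae is unclear. Compare methods on triplicate pieces, with reagent blanks, judging bacterial read count, chloroplast fraction and taxa shared among replicates.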